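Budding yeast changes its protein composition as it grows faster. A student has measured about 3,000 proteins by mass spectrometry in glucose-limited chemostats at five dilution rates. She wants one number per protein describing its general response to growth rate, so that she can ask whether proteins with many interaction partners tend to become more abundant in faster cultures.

Start with how a measurement arises. For one protein in study d, the copy fraction f at growth rate μ follows

ln f = a_d + (k + b_d)μ + noise.

Here k is the general response, a_d is a laboratory offset, and b_d is the tilt from that study's nutrients and systematic errors.

Her chemostats estimate k + b_d. When k is modest, tilt and noise can flip the sign, and across proteins they can mask or reverse the relationship with partner number. Replicates leave b_d untouched, so she needs every wild-type, steady-state yeast dataset spanning twofold or more in μ.

Fitting each separately absorbs a_d and yields a slope k_d with standard error SE_d. Independent estimates average most precisely when weighted by reciprocal variance, giving

k ≈ Σ(k_d/SE_d²)/Σ(1/SE_d²).

Because SE_d omits the tilt, these weights are only a workable default, and she should check that no small study dominates.

Leftover noise still shrinks correlations. She should therefore rebuild the averages from about 100 random condition subsets at several sizes. A correlation still strengthening at full size is probably an underestimate.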